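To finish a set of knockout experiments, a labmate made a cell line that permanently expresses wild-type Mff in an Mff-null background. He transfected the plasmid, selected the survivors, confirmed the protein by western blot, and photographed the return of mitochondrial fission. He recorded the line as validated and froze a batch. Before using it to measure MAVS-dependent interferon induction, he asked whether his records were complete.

His records establish that the line can divide its mitochondria, but they leave its antiviral function open. Stable expression can leave wild-type Mff excessively phosphorylated at its AMPK site. That form promotes fission, whereas MAVS needs the unphosphorylated form, so a line can pass both his checks and still induce about as little IFN-β as the knockout.

The missing record is the ratio of phosphorylated to total Mff, measured beside well-fed parental cells. He can bracket the range with two-hour treatments of 2 mM AICAR for high phosphorylation and 20 µM compound C for low. He should measure before discarding anything, because the warning rests on sparse evidence from selected fibroblasts.

For the rescue itself, I would express the same plasmid transiently, transfect poly(I:C) roughly a day later, and read IFN-β mRNA eight hours after that. Success means induction above an empty-vector knockout, together with MAVS puncta. If frozen stocks are essential, he should make an S146A line, which cannot be phosphorylated at that site and can restore signaling without obvious fission.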